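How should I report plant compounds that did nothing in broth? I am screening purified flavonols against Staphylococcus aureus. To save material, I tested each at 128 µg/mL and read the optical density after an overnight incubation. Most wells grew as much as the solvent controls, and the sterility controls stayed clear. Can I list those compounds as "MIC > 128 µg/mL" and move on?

**Best answer:** For now, write "no inhibition at 128 µg/mL after T hours; MIC not determined," filling in your incubation time. Some flavonols inhibit S. aureus only within a narrow window, with growth returning at two to four times the minimum inhibitory concentration (MIC). A compound with an MIC of 32 could therefore fail your screen.

Retest each compound in twofold steps across about 8–512 µg/mL, and read every well. Wider spacing can skip the window. Keep the upper concentrations too, since other flavonols need more or kill without regrowth.

Hold the solvent constant, and include cell-free compound blanks to account for color and precipitate. Advance anything giving about 50% inhibition at any concentration, even if higher ones fail. Report the lowest concentration that reproducibly prevents growth as the MIC, along with any higher ones that permit it. Extend downward if the lowest well is inhibited. "MIC > X" requires growth throughout the series.

Evidence for these windows is limited, and labs disagree even about the same compound, so confirm any reversal in your strain with hourly readings for 24 hours.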